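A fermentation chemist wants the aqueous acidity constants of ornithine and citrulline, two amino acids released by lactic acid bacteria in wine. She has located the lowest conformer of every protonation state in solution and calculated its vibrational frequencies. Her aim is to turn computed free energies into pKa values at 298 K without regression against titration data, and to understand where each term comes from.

The usual route uses IEF-PCM with UAKS cavities, which tends to overestimate these pKa values. To see how bias enters, start from HA + H2O → A⁻ + H3O⁺.

With every species at 1 M and ΔG in kcal/mol, −log K = ΔG/1.364. Since Ka = K[H2O] and water is about 55 M,

pKa = ΔG/1.364 − 1.74.

Thus each uncancelled 1.364 kcal/mol costs a whole unit. Electron density extends beyond the cavity, especially in anions and zwitterions, so errors from this escaped charge need not cancel between reactants and products.

D-PCM can compensate for it explicitly. For all four species, run Gaussian 09 with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, supplying `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Add thermal corrections and subtract reactants from products. Retain this moderate basis, because the radii were calibrated with small ones.

Typical error falls by half a unit or somewhat more, apparently through reduced upward bias, but only with compensation enabled. That advantage is empirical and narrowly supported, so she should verify it on familiar amino acids.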